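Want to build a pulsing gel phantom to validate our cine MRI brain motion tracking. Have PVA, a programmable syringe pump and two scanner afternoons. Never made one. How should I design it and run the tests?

I'd make a PVA cryogel cylinder, about 12 cm across, around a water-filled balloon that acts as a ventricle. Use a rigid container with a free gel surface so it can expand. Dissolve 8 to 10% fully hydrolysed PVA by weight at about 90 °C, let the bubbles clear, and give it two cycles of roughly 24 hours at minus 20 °C with slow thaws. Mix in small agar fragments before freezing, because tracking needs texture. Cast a spare and store both underwater.

Keep the pump outside the scanner room, connected by stiff, bubble-free tubing through the waveguide. Start at 1 Hz with 0.2 to 1 mL strokes, aiming for 0.05 to 0.5 mm displacement, and gate from the pump's trigger. Bench test first, since many syringe pumps struggle to reverse that quickly. Tubing absorbs some stroke, so measure actual motion with a camera or laser sensor on a surface marker.

On the first afternoon, run pump-off scans with simulated gating for the noise floor, then four amplitudes with your usual protocol. Add DENSE or low-VENC phase contrast as an internal reference. Use the second for repositioned repeats and different voxel sizes, reporting bias and repeatability against distance from the cavity. If you use phase-based optical flow, try 1.2, 1.8 and 3 mm, since voxels above about 1.8 mm can inflate brain displacement. Partial volume with pulsating CSF is the suspected cause and gel may not reproduce it, so check any coarse protocol in a volunteer too.

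If inflation proves unreliable, slide the whole gel by known amounts, which tests scaling though not deformation.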